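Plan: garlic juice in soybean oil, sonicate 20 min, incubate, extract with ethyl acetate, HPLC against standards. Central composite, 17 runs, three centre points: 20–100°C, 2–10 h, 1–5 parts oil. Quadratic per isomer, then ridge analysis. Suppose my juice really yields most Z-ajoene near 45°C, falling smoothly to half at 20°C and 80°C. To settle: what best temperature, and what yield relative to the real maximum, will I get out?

The design is centred on 60°C, and the true curve is lopsided, halving 25°C below its peak but 35°C above it. A parabola is symmetric, so the long hot tail will pull the fitted peak upward. With only three or five temperature levels, could that misfit cost much yield?

To estimate it, I sketch a smooth, rounded curve through the stated values and assume time and oil ratio don't move the peak much. Relative yields are then roughly 0.50 at 20°C, 0.92 at 36°C, 0.88 at 60°C, 0.42 at 84°C and 0.2 at 100°C.

If the design is face-centred, the temperatures are 20, 60 and 100°C. The parabola through those points peaks near 54°C. The 100°C yield is a guess, but dropping it to zero only moves the peak to about 52°C.

If the design is rotatable, with axial points at 20 and 100°C, the eight factorial runs fall at about 36 and 84°C. These locate the high region better, and the fitted peak comes out near 49°C.

The fit therefore lands roughly 4–9°C too warm. That would be costly on a narrow peak, but this one is 60°C wide at half height, and the error falls on its gentler side. The true yield is about 99% of maximum at 49°C and 95% at 54°C. The model itself predicts around 90% at its optimum, so the actual yield should slightly exceed the prediction. Ordinary scatter of a few percent between runs would move the optimum only a degree or two, and ridge analysis will point to the same region.

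Expect a best temperature of roughly 50–55°C, giving about 95% or more of the real maximum Z-ajoene yield.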